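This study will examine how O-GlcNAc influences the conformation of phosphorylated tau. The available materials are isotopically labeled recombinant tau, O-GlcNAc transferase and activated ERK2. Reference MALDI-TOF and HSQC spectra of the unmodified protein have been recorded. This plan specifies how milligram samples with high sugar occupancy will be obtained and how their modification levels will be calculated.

Glycosylation, C8 enrichment and recycling will all be completed before phosphorylation. Once tau is phosphorylated, C8 offers no detectable selection for the sugar. The opposite sequence would thus exchange enrichment for a modest stimulation of the transferase, around 1.4-fold, whereas existing sugar has little effect on total ERK2 phosphorylation.

After three days of glycosylation, narrow fractions will be assessed as mean GlcNAc count = (fraction mass − identically labeled unmodified mass)/203 Da. Counts must vary across the peak before pooling proceeds. The richest fractions will be retained, with the cutoff set by the protein required. The rest will be desalted, reglycosylated and separated again. Planning will assume recovery of about one third.

The merged pool will then be phosphorylated and retained whole. Its additional mass divided by 80 Da will give the phosphate count, for comparison with an unglycosylated control. Site occupancy will be calculated from HSQC intensities as modified/(modified + unmodified), with split peaks summed.

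Because the net benefit of this order is not well quantified, any claim about its size will require a reverse-order aliquot.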